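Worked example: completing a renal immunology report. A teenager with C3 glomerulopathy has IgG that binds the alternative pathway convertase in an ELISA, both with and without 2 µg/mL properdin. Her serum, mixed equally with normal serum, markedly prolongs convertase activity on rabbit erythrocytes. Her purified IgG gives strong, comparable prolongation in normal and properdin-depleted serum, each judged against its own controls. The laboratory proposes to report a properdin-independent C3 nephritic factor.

The telling detail is the strong stabilization in both normal and depleted serum. It shows directly that the antibody works whether or not properdin is available.

Two positive ELISA wells can mislead when they are the only evidence. Properdin-inhibited antibodies often keep binding at 2 µg/mL, a concentration below that in blood, yet fail to stabilize convertases in whole serum. Once purified, they may act weakly in normal serum, but they act much more strongly without properdin. This patient's whole serum is active, and her IgG shows no such imbalance. A dependent antibody is also excluded, because it would fail in depleted serum.

The proposed interpretation therefore stands. For each condition, take the times at which control lysis has returned to background and divide mean patient lysis by mean control lysis. List the ratios beside their cutoffs, add the ELISA values as support, and report a properdin-independent C3 nephritic factor. The report need not wait for further binding measurements. The label describes laboratory behavior and does not itself determine treatment.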